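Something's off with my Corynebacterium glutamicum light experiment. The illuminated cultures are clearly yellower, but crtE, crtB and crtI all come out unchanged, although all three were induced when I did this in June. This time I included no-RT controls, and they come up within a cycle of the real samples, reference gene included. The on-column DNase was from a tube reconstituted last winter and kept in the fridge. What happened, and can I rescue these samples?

Your DNase has most likely died, as reconstituted enzyme only keeps for weeks in the fridge. No-RT controls within one cycle mean that about half or more of your signal is genomic DNA, which would mask induction. Any remaining RNA should be rescuable.

1. Treat it in solution with fresh DNase, such as TURBO DNase for 30 minutes at 37 °C, then clean it up.
2. Check RNA integrity and test for DNA by qPCR, digesting again if needed.
3. Make new cDNA and rerun, looking for no-RT controls at least five cycles later, ideally ten.

If only cDNA remains, repeat the cultures, because DNase would destroy that too. The yellower cells suggest that the light response worked. Freeze reconstituted DNase in single-use aliquots at −20 °C.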